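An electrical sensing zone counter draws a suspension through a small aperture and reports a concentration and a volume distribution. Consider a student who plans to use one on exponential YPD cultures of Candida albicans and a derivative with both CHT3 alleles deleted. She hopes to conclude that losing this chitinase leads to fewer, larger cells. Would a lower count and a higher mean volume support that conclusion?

Most people would first dilute the samples well, calibrate with beads and compare the histograms. Those precautions reduce coincident passages and fix the volume scale, but they cannot support her conclusion. Without Cht3, mother and daughter cells stay attached in YPD broth at both 30°C and 37°C. A cluster crosses the aperture as one particle with roughly the combined volume of its cells. At m cells per particle, the count is about m-fold too low and the apparent cell volume about m-fold too high. Attachment alone would produce both hoped-for readings.

She should begin at the microscope, scoring a few hundred particles from each strain. Dividing the total cell bodies by the number of particles gives m.

If the mutant clusters, the first preparation to try uses Winge agar, which contains 0.3% yeast extract, 0.2% glucose and 2% agar (all w/v). The mutant shows no evident separation defect on it at 30°C, probably an effect of the growth conditions taken together. Both strains are grown on these plates at 30°C for 24 hours, restreaked onto fresh plates for another 14 hours, and then collected, washed and resuspended in PBS. The procedure should be copied whole, without a broth subculture. Liquid Winge is no substitute, as it is used to induce filaments.

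Next she should score coded samples of these suspensions beside both strains grown in YPD at 30°C and washed the same way. The broth-grown mutant is the clustering control. If it looks like its parent, the strain and the scoring need checking.

When the plate-grown strains match in m, their counts and volumes can be compared as properties of plate-grown cells. When the mutant's m stays higher, each count must be multiplied by its own strain's m, and the particle volumes are not comparable as cell sizes. For her claim about growth in YPD, she should use corrected counts and measure individual cell bodies in micrographs.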